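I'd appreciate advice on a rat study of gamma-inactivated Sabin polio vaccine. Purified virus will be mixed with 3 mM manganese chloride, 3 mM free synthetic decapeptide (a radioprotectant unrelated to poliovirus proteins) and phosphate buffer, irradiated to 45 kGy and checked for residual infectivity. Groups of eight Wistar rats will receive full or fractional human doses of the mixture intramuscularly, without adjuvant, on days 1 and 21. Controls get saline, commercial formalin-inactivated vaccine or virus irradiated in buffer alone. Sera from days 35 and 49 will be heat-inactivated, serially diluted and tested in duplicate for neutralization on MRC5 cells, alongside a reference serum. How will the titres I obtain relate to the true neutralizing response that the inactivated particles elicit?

Your assay measures whether diluted serum protects MRC5 cells from live poliovirus, so the question is whether anything besides antiviral antibody could provide or mask that protection.

Carried-over manganese is one candidate, but even a 0.5 mL injection contains only 1.5 µmol. It distributes and clears from blood long before you bleed, two and four weeks after the boost, and the serum is then diluted. The free decapeptide should degrade quickly and is a poor immunogen without carrier or adjuvant. Any antibodies against it would have no reason to neutralize poliovirus. Without a real response, you should see cytopathic effect throughout, as with saline sera.

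Manganese can also stimulate innate immunity and might act as a mild adjuvant. Any extra antibody would still be real neutralizing antibody, correctly measured. It would matter only if you attributed the entire advantage over buffer-irradiated virus to epitope preservation. Adding the mixture to that control after irradiation would separate the two.

Finally, surviving virus could in principle amplify the dose, but you check infectivity, and ordinary rats lack a functional poliovirus receptor.

Your titres should therefore faithfully reflect the neutralizing response to the formulation, within the usual uncertainty of about one twofold dilution. Normalize them to the reference serum and state the challenge strain, since Sabin and wild-type challenges can rank your vaccine and the commercial one differently.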